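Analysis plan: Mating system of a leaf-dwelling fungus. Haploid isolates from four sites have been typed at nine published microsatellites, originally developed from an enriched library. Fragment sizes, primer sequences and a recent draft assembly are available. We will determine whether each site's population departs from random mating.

The usual analysis enters every marker as a separate locus and tests the standardized index of association, r̄d, but panels developed without a genome can contain overlapping markers. These are co-inherited yet permuted separately, which favors a false finding of clonality. Among L equally variable markers, m fully redundant pairs add roughly m / [L(L−1)/2], or about 0.03 for one pair among nine. Clone correction leaves this bias, and larger samples make false rejection likelier.

We will therefore begin by aligning the primers to the assembly. Each group of nested, overlapping or adjacent markers will contribute one marker, chosen by scoring reliability, then completeness, then diversity.

From that reduced panel we will redefine multilocus genotypes, confirm that the genotype accumulation curve plateaus, and clone-correct. For each site, we will run poppr's `ia` with 999 permutations on full and corrected data, with the corrected result as primary.

A second run will substitute the excluded partners. Persistent association will be examined within lineages where numbers permit, since mixed ancestry can also produce it.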